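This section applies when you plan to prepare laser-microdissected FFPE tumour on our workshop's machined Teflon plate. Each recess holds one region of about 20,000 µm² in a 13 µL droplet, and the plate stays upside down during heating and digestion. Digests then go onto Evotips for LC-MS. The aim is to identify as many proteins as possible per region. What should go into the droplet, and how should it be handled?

1. Cover the tissue with 25 mM triethylammonium bicarbonate (TEAB), without dodecyl maltoside (DDM). This detergent is usually added to limit adsorption, but it lowers protein and peptide identifications from FFPE breast cancer tissue hanging from a Teflon proteoCHIP and loaded onto Evotips, even at 0.02%. Our plate is similar enough to start the same way.
2. Invert over a plate prechilled to −20 °C and heat for 40 minutes on an open 90 °C block to reverse crosslinks. Cool for five minutes to protect the enzymes.
3. Add 2.5 µL of trypsin/Lys-C (5–10 ng/µL), made without DDM so that none returns. Digest inverted for one hour at 37 °C.
4. Stop digestion with 1 µL of 10% formic acid and load conditioned Evotips.
5. In your first batch, include at least five matched regions each with and without 0.02% DDM, searching the conditions separately, because results differ between labs and the effect is unproven on our plate.

Unless DDM's gain in the identifications you need exceeds the replicate spread, keep the droplets detergent-free.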